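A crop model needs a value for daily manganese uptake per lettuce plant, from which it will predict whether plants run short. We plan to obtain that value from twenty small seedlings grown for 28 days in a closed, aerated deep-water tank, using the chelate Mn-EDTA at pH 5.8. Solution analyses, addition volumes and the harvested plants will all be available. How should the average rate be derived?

Most people would divide depletion, meaning starting manganese plus additions minus what remains, by plants and days. But conservation gives:

Depletion = plant gain + unaccounted manganese.

In this lettuce system, the two right-hand terms are roughly equal, for reasons still unsettled. The rate would come out doubled, and the model could overlook a shortage. Elsewhere, the missing share spans none to over half, so depletion supplies only a ceiling, with no fixed conversion.

Measure plant gain directly by summing dry mass times manganese concentration over every part, including roots. Divide the tank's total by 20 × 28 plant-days, and enter that rate.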